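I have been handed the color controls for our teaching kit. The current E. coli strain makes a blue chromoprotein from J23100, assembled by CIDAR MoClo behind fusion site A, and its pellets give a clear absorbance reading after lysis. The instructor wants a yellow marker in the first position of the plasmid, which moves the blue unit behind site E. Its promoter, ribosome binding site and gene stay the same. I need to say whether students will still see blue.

The four bases just before this short promoter will change, and RNA polymerase contacts that region. I should expect J23100 to be over tenfold weaker behind E, so the blue could fade badly. My simplest fix is to keep blue behind A and move yellow, checking its output too. Otherwise, I will insert 36 random bases between E and the promoter in a fluorescent version, screen about two 96-well plates for clones matching the site A level, then retest, sequence and confirm with blue. A spacer merely designed to be neutral is unreliable.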